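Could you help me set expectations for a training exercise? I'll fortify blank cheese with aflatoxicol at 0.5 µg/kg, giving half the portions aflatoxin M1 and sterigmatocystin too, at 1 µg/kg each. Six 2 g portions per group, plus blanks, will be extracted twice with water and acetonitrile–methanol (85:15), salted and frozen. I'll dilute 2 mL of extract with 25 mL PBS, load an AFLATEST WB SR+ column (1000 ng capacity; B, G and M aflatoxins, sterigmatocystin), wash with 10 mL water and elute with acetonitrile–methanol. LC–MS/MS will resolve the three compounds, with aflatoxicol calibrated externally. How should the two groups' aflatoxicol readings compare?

Each portion contains 1 ng of aflatoxicol, and the extra toxins bring the total to 5 ng. Even loading the entire extract would use only 0.5% of column capacity, so competition is negligible. Aflatoxicol isn't a listed target, so could it wash through? It differs from B1 only by reduction of a ketone, and antibodies covering B, G and M aflatoxins should retain it, particularly with organic solvent diluted to roughly 7% or less. Any incomplete capture would also affect both groups equally, as would suppression by the cheese matrix.

Expect the same aflatoxicol readings in both groups within replicate scatter, probably somewhat below 0.5 µg/kg because external calibration leaves losses uncorrected.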